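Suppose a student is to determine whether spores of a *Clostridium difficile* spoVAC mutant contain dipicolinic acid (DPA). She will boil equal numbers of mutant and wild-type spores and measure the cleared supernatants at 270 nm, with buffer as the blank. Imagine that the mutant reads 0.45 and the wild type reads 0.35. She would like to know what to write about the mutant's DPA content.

**1. Could she conclude that the mutant contains DPA?**

No. Spores of spoVAC mutants have almost none, yet their supernatants can absorb strongly at 270 nm without being boiled. The material responsible is unidentified, but it is not DPA, and a buffer blank does not correct for it.

**2. Which control is missing?**

She needs an unboiled aliquot from every preparation, including wild type, because the background differs between preparations. She should take two aliquots of about 2 × 10^7 spores in 1 ml of buffer, boil one and hold the other at 37°C for an hour, then pellet and read both. She subtracts unboiled from boiled and keeps the raw values. If the unboiled mutant read 0.43, boiling would have added only 0.02.

**3. What settles the question?**

Terbium fluorescence does, because it eliminates the false signal. She mixes 10 µl of each supernatant with 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride, and reads after 15 minutes (excitation 270 nm, emission 545 nm). If the boiled wild type gives a strong terbium-dependent signal and the mutant barely any, she should report that the mutant has almost no DPA.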